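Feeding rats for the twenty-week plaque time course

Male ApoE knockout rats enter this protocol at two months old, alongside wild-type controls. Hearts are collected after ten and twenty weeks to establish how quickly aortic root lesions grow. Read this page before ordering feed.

The usual choice is Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid), but it can suddenly kill every knockout within fourteen days, apparently through pulmonary edema.

1. Default to chow, because knockouts form mild root lesions unaided.
2. For heavier disease, pilot milder feed for at least four weeks. Use knockouts, since wild types survive even the harsh recipe for months.
3. Check breathing morning and evening, euthanizing if labored, because decline is rapid.
4. Verify pilot survival before enrolling the cohort, because reports from other colonies are mixed.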